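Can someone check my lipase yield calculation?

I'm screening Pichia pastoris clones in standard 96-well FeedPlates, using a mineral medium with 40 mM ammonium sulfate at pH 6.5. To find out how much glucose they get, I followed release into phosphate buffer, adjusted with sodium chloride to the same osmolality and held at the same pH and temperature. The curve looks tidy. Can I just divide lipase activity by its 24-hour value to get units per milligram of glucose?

Best answer: Your medium contains 80 mM ammonium, and your buffer has none. From about 20 mM upward, ammonium roughly halves measurable glucose delivery from the standard silicone, so your denominator is probably about twice too large, despite the careful matching. Ammonia may react with glucose inside the matrix, though that is unproven.

Repeat the curve in your actual medium without cells, using three separate wells per time point and weighing to correct for evaporation. Fit mass = rate × time + intercept below about 13 mg, then divide by that line's 24-hour value.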